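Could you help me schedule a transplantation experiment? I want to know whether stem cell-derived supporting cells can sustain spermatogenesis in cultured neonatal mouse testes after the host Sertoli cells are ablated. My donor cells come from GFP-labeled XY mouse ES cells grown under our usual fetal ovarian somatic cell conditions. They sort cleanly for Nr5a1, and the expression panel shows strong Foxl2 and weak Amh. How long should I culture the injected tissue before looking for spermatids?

Strong Foxl2 with weak Amh means your donors are ovarian-like despite being XY, so redirect them before injecting. On day 4, inhibit WNT with 20 μM IWR1 while maintaining BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, ideally in 10% KnockOut Serum Replacement. BMP4 can stay despite its ovarian role in embryos, because WNT inhibition is enough. Sort Nr5a1-high, Sox9-high, PDGFRα-negative cells around day 8 and verify AMH. Then inject, ablate and culture for five to seven weeks. Functional evidence is thin, so check that any spermatids lie within GFP-lined tubules.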